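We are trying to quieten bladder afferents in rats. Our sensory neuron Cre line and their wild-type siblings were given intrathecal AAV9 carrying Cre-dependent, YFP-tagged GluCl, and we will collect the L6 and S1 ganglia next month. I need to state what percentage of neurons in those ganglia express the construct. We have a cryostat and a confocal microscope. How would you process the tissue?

Detect the YFP mRNA by amplified in situ hybridisation, using a probe matched to your tag. Delivered this way, tagged GluCl can be so sparse that antibodies probably undercount.

Run a negative-control probe on adjacent sections, image identically, and accept neurons brighter than its mean plus two standard deviations. Divide these by all neurons scored, aiming for 300 or more per rat. Score the injected wild-type siblings likewise to measure leak.

The concern about antibodies rests on limited observations in mice, so compare both readouts on neighbouring sections before relying on staining.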